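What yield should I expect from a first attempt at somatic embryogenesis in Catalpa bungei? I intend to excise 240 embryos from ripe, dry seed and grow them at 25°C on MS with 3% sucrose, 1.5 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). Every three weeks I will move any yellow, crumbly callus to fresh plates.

Your forecast depends on a widely used method behaving the same way in a new species. Popularity shows that a method suits many organisms, but there are exceptions, and in those an encouraging start need not lead to anything that lasts.

Mature C. bungei embryos are such an exception, although no one knows why. Up to about half may form callus on your medium, but expect it to be brown and to die after transfer. You will probably have no yellow tissue to pick, and counting early growth would overstate your prospects.

Change to MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), in darkness, and select green, compact callus, which forms on somewhat over half the explants. Grow it in the light on DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Return the pieces that become yellow-green to MS salts, at 1.5 strength, with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Going by the one genotype described, 240 explants should then give around ten embryogenic calli.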